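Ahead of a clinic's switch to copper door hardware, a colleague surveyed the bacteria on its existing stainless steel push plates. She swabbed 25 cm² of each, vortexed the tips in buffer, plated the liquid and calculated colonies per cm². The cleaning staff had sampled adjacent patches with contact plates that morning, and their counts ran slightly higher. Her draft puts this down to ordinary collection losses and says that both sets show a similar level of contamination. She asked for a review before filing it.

Her interpretation is sound. The time to distrust it would be when the bacteria have been lying on bare copper. There, contact plates can yield 100 to 1,000 times more colonies than swabs, probably because injured cells recover on gel but die during rubbing and vortexing.

These push plates, however, are stainless steel. The copper has not been installed, so it cannot have injured anything she sampled. On steel the two methods usually come close to agreeing, and cells left in the swab tip readily explain a small shortfall.

She should finish the analysis as planned. For swabs, she multiplies the colonies by the total buffer volume divided by the volume plated, allows for any dilution, and divides by 25 cm². For contact plates, she divides the colonies by the area touched. The two sets belong in separate columns labelled by method, and neither needs an injury correction.

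The report can then be filed. Once the new hardware is fitted, she will need to measure the agreement between methods afresh.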